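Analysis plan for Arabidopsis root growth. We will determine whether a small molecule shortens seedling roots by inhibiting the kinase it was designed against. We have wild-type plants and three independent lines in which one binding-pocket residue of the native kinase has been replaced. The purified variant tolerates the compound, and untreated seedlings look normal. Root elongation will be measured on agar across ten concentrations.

Measure the variant's catalytic activity first, and interpret root responses alongside a backup kinase inhibitor and a target inhibitor that spares that backup. A gatekeeper variant can lose half its activity without a growth defect if a relative covers for it. Should our molecule also inhibit that relative, a simple comparison of lines could conceal or reverse resistance.

1. We will quantify phosphorylation of a separate substrate without inhibitor, normalized to enzyme amount. Autophosphorylation can survive loss of substrate activity, and ATP consumption mixes the two. Among several resistant substitutions, we will prefer the one nearest wild-type activity.

2. We will test our inhibitors against paralogs and root-expressed kinases in the pathway, starting with those that have small gatekeepers.

3. Every line will receive full dose ranges of our molecule, a selective backup inhibitor, a backup-sparing target inhibitor that the variant resists, and an unrelated growth inhibitor.

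4. For each independent sowing, we will calculate log R, where R = EC50(variant)/EC50(wild type), then back-transform the mean and its confidence limits. Replication must resolve 1.5-fold shifts.

5. An R clearly above one for target inhibitors alone will support on-target action. An R below one will suggest greater reliance on something else the molecule hits. We will infer compensation if the lines are also hypersensitive to the backup inhibitor, but not to the sparing or unrelated compounds. With a weakened variant, an R near one will be reported as inconclusive.

6. Ambiguous outcomes will prompt substrate phosphorylation measurements in treated roots and a test of whether restoring full activity removes hypersensitivity. Stable backup transcript levels will not exclude compensation.

This mechanism rests on pharmacological inference from one kinase, so the last step is our check that it applies in plants. Detecting it would show that the comparison is confounded, without establishing the molecule's target in wild type.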